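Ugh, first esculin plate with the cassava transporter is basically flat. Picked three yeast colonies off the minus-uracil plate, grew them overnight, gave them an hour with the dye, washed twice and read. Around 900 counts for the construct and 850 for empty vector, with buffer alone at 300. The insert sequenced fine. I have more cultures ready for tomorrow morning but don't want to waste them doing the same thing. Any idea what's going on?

My first suspect is the uptake buffer, if you used PBS, water or anything near neutral. These transporters are driven by protons, so use 25 mM sodium phosphate at pH 4 to 5. Next is a transporter that takes up esculin poorly or doesn't reach the cell surface. Check its clade tonight: SUT1 types usually work well, whereas SUT2 and SUT4 types can be negative despite a perfect insert. A low-affinity SUT4 may just need more than the usual 1 mM esculin to clear background. Third is low expression or tired cells, since overnight cultures are often saturated. Confirm the promoter too, because GAL1 needs galactose induction without glucose.

Tomorrow, dilute the cultures to an OD600 of about 0.2 in fresh medium without uracil and grow them for four to five hours. Split construct and vector cells between your original buffer, pH 4 and pH 5, using about one OD600 unit per 200 µl of 1 mM esculin, and include a sample without dye. If yours is a SUT4 or you're unsure, also give both strains 8 mM at pH 5. Results with this vary between labs, so check that any gain over vector shrinks with 20 mM sucrose. Shake for an hour at 30°C, wash three times in cold pH 4 buffer, and resuspend everything in that same buffer, because esculin fluorescence depends on pH. Read at 367 nm excitation and 454 nm emission, then subtract the blank and divide by OD600.

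The most useful addition is a known positive, such as Arabidopsis SUC2 or potato SUT1, if you can get one. If that is flat too, the assay is at fault, and if it lights up, either your construct is the problem or your transporter needs different conditions. Without one, read a dilution of esculin to check the reader and look at the cells under a DAPI filter. Real uptake lights up the inside of healthy cells, and a bright minority can be lost in a plate average.

If acidic buffer, fresh cells and more esculin change nothing, stop repeating the assay and check localisation with a GFP fusion. Then test growth on sucrose in SUSY7 yeast or uptake of radiolabelled sucrose, since a protein that ignores esculin may still transport sucrose perfectly well. Save a little of each culture for glycerol stocks.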